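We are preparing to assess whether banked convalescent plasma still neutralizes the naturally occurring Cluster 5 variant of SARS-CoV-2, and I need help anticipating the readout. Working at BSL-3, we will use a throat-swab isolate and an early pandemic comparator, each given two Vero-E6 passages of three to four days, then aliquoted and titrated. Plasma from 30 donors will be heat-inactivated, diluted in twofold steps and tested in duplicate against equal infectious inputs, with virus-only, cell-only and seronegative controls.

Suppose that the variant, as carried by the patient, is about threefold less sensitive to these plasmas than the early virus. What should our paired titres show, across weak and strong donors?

My first question is whether the virus in the assay will still represent the virus in the patient. Vero-E6 cells favour changes around the spike furin cleavage site, and two passages provide six to eight days of growth, or very roughly 15–20 replication cycles. A rare culture-adapted subpopulation could expand in that time. To erase a threefold difference, however, it would have to make up much of a stock and substantially alter antibody sensitivity. Two passages usually preserve the consensus sequence, and cleavage-site changes would leave the variant's receptor-binding and N-terminal domain changes in place. I would sequence both stocks, but I expect the difference to survive.

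Next I wonder whether antibody could run out, since equal infectious inputs need not contain equal numbers of particles. Assuming about 100 infectious units per well, even 10,000 particles per unit gives only around 10^8 spike subunits. Plasma with roughly 10 µg/mL of spike antibody, diluted a thousandfold, still supplies about 2 × 10^9 molecules in 50 µL. Antibody should remain in excess, so I expect a similar proportional shift in weak and strong donors.

Then there is the scale. Threefold is about 1.6 twofold steps, so individual pairs will mostly differ by one or two wells, and 30 donors should resolve the average comfortably. The floor matters only for the weakest samples: with a 1:20 starting dilution, comparator titres below about 60 will tend to give unmeasurable variant titres.

I therefore expect variant titres around one third of their paired comparator titres, with some donor scatter. A strong donor might fall from 960 to 320, a middling one from 240 to 80, and a weak one from 40 to below 20. Strong plasmas should still neutralize well, while some weak ones will drop below detection. I would treat those as censored values, since assigning them the detection limit would understate the reduction.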